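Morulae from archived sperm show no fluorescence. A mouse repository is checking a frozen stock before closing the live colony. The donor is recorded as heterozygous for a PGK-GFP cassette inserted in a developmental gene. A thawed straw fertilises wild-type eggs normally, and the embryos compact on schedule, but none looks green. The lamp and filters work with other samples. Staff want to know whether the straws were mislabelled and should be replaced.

Keep the straws, and look up the gene that holds the cassette. The embryos may be too young to show it. Although PGK is usually treated as always active, its onset can follow the host locus. A Pou5f1 insertion can appear around the 8-cell stage, whereas a Sox2 insertion can remain dim until the blastocyst. Checking every stock as morulae can therefore reject good sperm.

Find when the embryo itself strongly transcribes this host gene, ignoring maternal RNA and trace expression. Culture past that stage and image again beside wild-type embryos. The expected green fraction is 0.5 × d, where d is the fraction of carriers detectable, so expect almost none before onset and about half afterwards.

Then genotype individual bright and dark embryos by PCR. Dark carriers indicate a detection problem, while an absence of carriers in an adequate sample calls the stock into question. If the host turns on after implantation, rely on PCR.

Record a verified scoring stage for each stock. This guidance rests on just two loci and is not established for CAG, safe-harbour insertions or random transgenes.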